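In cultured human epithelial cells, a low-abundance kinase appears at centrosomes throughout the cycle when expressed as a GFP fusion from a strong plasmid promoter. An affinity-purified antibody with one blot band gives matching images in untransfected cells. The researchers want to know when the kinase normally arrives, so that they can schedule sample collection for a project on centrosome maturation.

Binding rises with concentration, so excess kinase can fill sites that normally stay empty. Antibody signal sums everything recognized, potentially including a permanent protein of similar size, a possibility testable by depletion. Each process can produce constant signal, so matching images validate neither.

A sound measurement must therefore preserve concentration and bypass the antibody. Knock mNeonGreen into the endogenous gene, confirm normal growth and division, and film arrival against red tubulin. Brightness depends on molecule number times light per molecule, so improve weak signal with a tandem tag, leaving expression unchanged.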